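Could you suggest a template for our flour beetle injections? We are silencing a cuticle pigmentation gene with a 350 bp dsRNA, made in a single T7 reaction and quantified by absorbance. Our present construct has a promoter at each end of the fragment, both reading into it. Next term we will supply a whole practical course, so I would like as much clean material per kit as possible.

Switch to two outward-facing T7 promoters separated by about 225 bp, and give each its own copy of your fragment, both with sense on the top strand. Your current arrangement probably makes polymerases obstruct one another, and the change should raise yield around three- to sevenfold. Few targets have been tested, so try a small batch first. End each transcription unit with three tandem terminators and cut only the backbone. After transcription, digest with DNase and RNase T1. Terminators give fewer apparent multimers than run-off ends, provided you trim their single-stranded tails.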